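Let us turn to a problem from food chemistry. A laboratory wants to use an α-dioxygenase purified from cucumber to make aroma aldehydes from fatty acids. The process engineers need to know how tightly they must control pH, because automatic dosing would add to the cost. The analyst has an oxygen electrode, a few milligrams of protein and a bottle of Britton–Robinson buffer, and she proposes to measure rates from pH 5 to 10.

Think about what is in that bottle: acetate, borate and phosphate. Phosphate can take away much of an α-dioxygenase's activity, and she would have it in every measurement. Its effect may change with protonation, so expressing rates as percentages will not reliably remove it. A tolerant enzyme could appear to need tight control.

Her most useful move is to use separate buffers. For 100 mL of each 0.2 M stock, she weighs out 1.64 g of anhydrous sodium acetate, 2.42 g of Tris base or 1.50 g of glycine. At assay temperature, she adjusts acetate to pH 5–6 and Tris to 7–9 with HCl, and glycine to 9–10 with NaOH. Each is diluted to 0.1 M in the chamber.

Next she needs a benchmark, which is the initial oxygen uptake in Tris at pH 7 and 25 °C, with 2 mM myristic acid and 1% Triton X-100 by volume. Keep that detergent, because it raises the rate considerably.

Then she works through the range, measuring pH 9 in both Tris and glycine. She checks pH before and after every run, since acetate at 6 and Tris at 7 hold it weakly, and neither is much good at 6.5.

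Could she substitute a Good's buffer? PIPES, HEPES and MOPS may inhibit too, while MES and TAPS are unvalidated. Any candidate goes into the benchmark assay at rising concentrations, with pH and ionic strength matched. A decline beyond replicate scatter rules it out.

Finally, she draws one line per buffer, leaves any jumps visible, and confirms a narrow peak in a second buffer. Low rates in acid may partly mean undissolved substrate.

We know this behavior from only a few enzymes, and we do not know the mechanism. Her own comparisons must decide, and if her original mixture matches the single buffers everywhere, she may use it.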